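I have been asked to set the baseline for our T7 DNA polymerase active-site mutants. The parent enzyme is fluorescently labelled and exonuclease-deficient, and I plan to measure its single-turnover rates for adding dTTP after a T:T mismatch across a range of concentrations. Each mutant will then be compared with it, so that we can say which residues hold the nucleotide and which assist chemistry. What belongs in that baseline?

Rates alone could make me misassign residues. This reaction's rate midpoint exceeds the dideoxy-primer net Kd more than tenfold, despite hyperbolic kinetics and quick nucleotide release. The missing hydroxyl probably explains only some of that.

I'll record the midpoint as Km and titrate a dideoxy primer by fluorescence under matched conditions, from Km/50 to a plateau, correcting for inner filtering. Where the two differ beyond about twofold, I'll fit normal-primer stopped-flow traces together with product formation for a model-dependent Kd. Until then, I'll describe mutants as changing Km and assign no binding roles.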